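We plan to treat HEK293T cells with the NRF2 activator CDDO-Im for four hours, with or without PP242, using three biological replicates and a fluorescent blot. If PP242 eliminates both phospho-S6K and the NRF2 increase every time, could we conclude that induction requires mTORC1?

Best answer: All your evidence would pass through one chemical. Any related enzyme it inhibits contributes to the result, however often you repeat it. Aminooxyacetate, intended to cut bacterial sulfide production, can even raise release, probably by hitting sulfide-consuming relatives of its target.

Here, an unnoticed target that helps NRF2 accumulate would make mTORC1 look essential. Phospho-S6K only confirms that mTORC1 was inhibited.

So you could say only that PP242 prevented induction. It can do so when Torin1, rapamycin and starvation don't, probably off-target, despite NRF2's brief half-life. Published experience is mixed, so compare those treatments with your activator. Above all, try Torin1, starting at 250 nM, with both drugs matched for phospho-S6K and phospho-4E-BP1 suppression. If it also blocks induction, confirm genetically before building a mechanism.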